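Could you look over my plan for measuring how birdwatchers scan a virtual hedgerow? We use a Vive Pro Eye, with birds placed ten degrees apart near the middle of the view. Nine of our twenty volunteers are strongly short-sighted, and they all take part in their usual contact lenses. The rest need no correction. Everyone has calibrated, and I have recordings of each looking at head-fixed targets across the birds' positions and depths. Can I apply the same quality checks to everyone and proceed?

Yes, use one procedure for the whole group. Vision correction calls for special fitting on this headset when spectacle frames push the rubber light shields over the infrared illuminators. Your short-sighted volunteers wear contacts, so there are no frames to do that, and you can expect tracking comparable to the others'.

Start with your target recordings. Skip the first half second at each target and keep the next second. For every sample, calculate the angle between the reported gaze and the line from eye to target. Report the mean as accuracy and the standard deviation as precision.

Next, look for runs of identical values, because some software repeats its last reading when it loses the eye. Review left and right eyes individually so that their combination does not mask a weak signal.

Finally, draw regions around the birds using the errors you measured. Errors of a degree or two would leave ample room at your spacing. Refit anyone whose gaze cannot distinguish adjacent birds, and run the experiment as planned.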